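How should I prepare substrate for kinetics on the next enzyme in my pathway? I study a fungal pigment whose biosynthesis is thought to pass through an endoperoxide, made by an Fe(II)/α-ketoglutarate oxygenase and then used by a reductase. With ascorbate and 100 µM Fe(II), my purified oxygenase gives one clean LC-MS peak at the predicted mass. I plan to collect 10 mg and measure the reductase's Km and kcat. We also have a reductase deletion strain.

First make the intermediate without added iron, and check whether you get the same compound. Unbound Fe(II) can rearrange an endoperoxide without changing its mass, and ascorbate keeps that iron reduced. Your clean peak could therefore be an isomer, and your kinetics would describe the wrong substrate. Direct evidence in these enzymes is limited, so test it as follows.

1. Prepare the oxygenase without chelators so that it keeps its own iron.
2. Mix about 10 µM enzyme with 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5. Add no iron. Incubate for 2.5 hours at 30 °C, taking earlier samples too.
3. Alongside it, run the same reaction with 100 µM FeSO₄.
4. Include one control with 1 mM EDTA and another without α-ketoglutarate. Turnover without supplementation does not imply metal independence, and tightly held iron may resist EDTA.
5. Quench without acid. Adding EDTA at this stage cannot reverse a rearrangement.
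6. Compare retention times at each candidate mass, including +31.990 and +47.985 Da. Distrust a peak that displaces another of equal mass when iron is added. Check which one matches the metabolite that your deletion strain accumulates.
7. Scale up the condition that preserves that compound. Treat a little with Fe(II) and ascorbate, without enzyme, to see whether the isomer forms.
8. Obtain NMR spectra and support them by hydrogenolysis over palladium on carbon. Cleaving the O–O bond should add 2.016 Da, although the diol may rearrange or you may get an intractable mixture.

If the oxygenase needs extra metal, load it with iron and desalt it, or titrate up to about one equivalent, judging by product identity rather than conversion. If both conditions give the same product, your present recipe is fine. You can then measure Km and kcat with the verified material.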